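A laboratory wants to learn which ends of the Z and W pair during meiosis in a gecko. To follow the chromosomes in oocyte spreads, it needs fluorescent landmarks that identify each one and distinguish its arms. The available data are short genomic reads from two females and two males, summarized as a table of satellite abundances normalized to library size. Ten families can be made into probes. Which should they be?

Begin with what the reads count. A family contributes A from all autosomes, Z from each Z and W from the W, so its female/male ratio is approximately

R = (A_female + Z + W) / (A_male + 2Z).

Setting A = 30Z in both sexes and W = 4Z gives 35/32, or 1.09. Autosomes therefore conceal enrichment. Setting W = Z gives 1, even when the blocks occupy opposite arms, exactly the landmarks a pairing analysis needs. Raising A_female alone increases both R and the absolute excess without involving W.

It follows that at least five probes should be chosen regardless of R, although the exact share is a judgment. Prioritize families on relatives' sex chromosomes, then those sharing a ribosomal DNA supercluster, then highly and moderately abundant tandem families.

The remainder go to families with R ≥ 2, no male reads or R < 0.75, most abundant first. Rare, strongly female-biased families stay eligible because they may be W-exclusive.

Before interpreting pairing, confirm the patterns in several geckos per sex and orient the arms by two-color FISH.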